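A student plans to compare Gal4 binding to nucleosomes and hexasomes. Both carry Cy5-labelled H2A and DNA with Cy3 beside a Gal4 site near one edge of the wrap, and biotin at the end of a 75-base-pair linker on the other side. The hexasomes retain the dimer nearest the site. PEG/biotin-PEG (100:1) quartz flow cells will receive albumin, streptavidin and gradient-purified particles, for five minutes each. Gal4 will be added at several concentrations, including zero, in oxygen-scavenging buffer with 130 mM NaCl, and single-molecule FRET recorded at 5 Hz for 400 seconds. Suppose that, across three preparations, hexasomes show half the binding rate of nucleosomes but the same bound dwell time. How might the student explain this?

I start from how Gal4 reaches a site inside the wrap. The DNA must transiently peel away, and Gal4 captures that open state, holding FRET low. If rewrapping is fast compared with capture, the observed binding rate is roughly the probability of exposure multiplied by the intrinsic association rate and the Gal4 concentration. The dwell time instead reports how readily Gal4 leaves once bound.

I wonder whether tethering could produce the difference. The surface would have to hinder Gal4 access or unwrapping twice as much in hexasomes as in nucleosomes. Yet both sit on passivated PEG, attached through roughly 25 nm of linker on the side opposite the site. The hexasome's released DNA lengthens that tether, which should if anything make access easier. A small shift in absolute rates is possible, but a selective twofold slowing seems unlikely.

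I also consider the labels, since nucleosomes can carry two Cy5 dyes and hexasomes only one. That changes the FRET levels, and acceptor blinking or bleaching could resemble binding. However, the nearby dimer supplies most of the transfer in both particles, bleaching is irreversible, and the zero-Gal4 traces reveal background transitions. Taking the rate from its dependence on Gal4 concentration should remove most of this contribution.

I would therefore explain the result as reduced site exposure beside the remaining dimer. Losing the far dimer makes the DNA on the retained side about half as likely to be open, corresponding to roughly 0.7 kT, or 0.4 kcal/mol, of extra wrapping stability. The unchanged dwell time suggests that Gal4 sits in a similar environment once bound, so its apparent affinity should be about twofold weaker, entirely through slower binding. A small rearrangement that strengthens the remaining histone–DNA contacts is a plausible cause, although these 5 Hz recordings cannot establish that or distinguish slower unwrapping from faster rewrapping.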